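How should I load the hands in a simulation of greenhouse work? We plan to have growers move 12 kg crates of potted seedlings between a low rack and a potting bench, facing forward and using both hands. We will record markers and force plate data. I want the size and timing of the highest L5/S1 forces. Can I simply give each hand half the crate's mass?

Best answer: Put six-axis load cells in the handles and apply their readings instead of the crate's mass. In symmetric 15 kg box lifts, mass-based hand forces inflate most pickup and placement peaks by up to about a quarter and shift their timing, although low-shelf pickup can come out right. Results differ between labs and your load differs too, so check any mass-based trials by plotting the vertical pelvis residual, the model's artificial balancing force. A residual above 5% of peak net external force leaves a coinciding spinal peak unverified. For your question, measure the forces.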